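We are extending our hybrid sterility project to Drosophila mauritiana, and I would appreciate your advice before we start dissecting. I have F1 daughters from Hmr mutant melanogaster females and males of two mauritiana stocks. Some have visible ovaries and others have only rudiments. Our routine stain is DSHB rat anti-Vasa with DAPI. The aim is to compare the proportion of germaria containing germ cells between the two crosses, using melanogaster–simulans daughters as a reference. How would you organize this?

Before anything else, obtain a Vasa antibody that stains germaria from all three pure species, and use it for every count. Your routine monoclonal binds melanogaster Vasa but fails on simulans Vasa, the only version detected in melanogaster–simulans germaria and egg chambers up to stage 3. Your reference could thus appear devoid of early germ cells even where it has them. This timing has been described only qualitatively, in one cross, so treat mauritiana as an open question.

1. Test the candidate and the monoclonal on each parental stock. Try fixing for 30 minutes in 3.7% formaldehyde and diluting a rabbit polyclonal 1:500, then adjust for your serum. Being polyclonal does not guarantee cross-reactivity.
2. Choose laser power and gain using the hybrids' own germaria. Expect a weak signal in the reference, whose ovaries may hold several times less simulans than melanogaster Vasa.
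3. Double-label each type of hybrid. If N germaria stain with the cross-reactive antibody and M of those lack monoclonal signal, M/N estimates the monoclonal's miss rate. Calculate it separately for each cross, since unequal rates would masquerade as unequal germ cell survival. Neither labeled older chambers nor a blot of whole ovaries can replace this step, because late melanogaster expression produces both.
4. Back up negative calls with Traffic jam, a somatic marker, and alpha-spectrin. Branched fusomes indicate cysts, while round spectrosomes indicate stem cells or cystoblasts. Count a stem cell only when it has a spectrosome and lies in the niche.
5. For each cross, divide occupied germaria by all germaria scored. State the antibody and whether rudimentary ovaries were included, and apply the same selection rule throughout.

Collect generously, as most females in the reference cross may lack developed ovaries, and much of their germ cell loss will be real.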